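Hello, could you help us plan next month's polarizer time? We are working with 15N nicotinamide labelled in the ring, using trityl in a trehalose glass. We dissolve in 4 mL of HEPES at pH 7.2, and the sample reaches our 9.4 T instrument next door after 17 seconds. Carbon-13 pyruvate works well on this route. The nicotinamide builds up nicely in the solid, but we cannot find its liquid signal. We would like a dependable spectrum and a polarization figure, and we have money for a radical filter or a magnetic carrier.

Hold on to the money and replace the HEPES first. Near neutrality, this nitrogen appears to lose its polarization with a time constant of a couple of seconds once it leaves a strong field. Your 17 seconds would erase about 99.9% of it. Neither purchase is likely to recover that, and nor is D2O.

1. Mix a new solvent in ordinary water with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, and bring it to pH 13. This sounds excessive for a pKa of 3.35, but the lifetime is still gaining between pH 9 and 13. Do not deuterate it, as that tends to cost you both T1 and polarization.
2. Leave your concentrate as it is. Base stored with nicotinamide converts it to nicotinate, whereas a brief alkaline transfer converts only around a percent.
3. Do a practice dissolution and measure what comes out. It must read pH 12–13. Wear eye protection and check that your fluid path tolerates hot alkali.
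4. Carry the real sample without a magnet or protective additive, and measure it while it is still alkaline. If you later need neutral solution, blend in a premeasured dose of acid at the spectrometer just before acquiring, and expect a substantial loss.
5. Look near 300 ppm with 10° pulses every 2 s. Apply 1/T1 = 1/T1obs + ln(cos α)/TR, which for these settings means subtracting 0.0077 per second from the observed decay rate. A T1 around half a minute is reasonable. If yours is much shorter, try 8 mL of solvent, which may help for reasons that remain unclear.
6. Calculate polarization against a thermal spectrum, counting both nicotinamide and the nicotinate that grows in about 1.8 ppm upfield. Omitting the latter would inflate your figure.

This approach has had little replication, and not every lab sees the same behaviour. Reserve time to alternate your old solvent with the new one under identical timing.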